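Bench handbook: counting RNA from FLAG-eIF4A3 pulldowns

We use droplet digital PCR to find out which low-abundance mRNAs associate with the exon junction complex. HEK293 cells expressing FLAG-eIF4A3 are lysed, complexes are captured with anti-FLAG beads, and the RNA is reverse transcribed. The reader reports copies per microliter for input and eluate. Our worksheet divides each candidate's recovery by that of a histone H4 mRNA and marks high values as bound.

The worksheet's denominator is intronless, and eIF4A3 binds such RNAs weakly. Even exact counts can therefore understate enrichment.

1. Run identical anti-FLAG pulldowns on untagged cells to measure nonspecific capture.
2. Divide total eluate copies by input copies scaled to the pulldown volume, because expression can differ between lines.
3. Divide tagged by untagged recovery for each amplicon, so that every RNA supplies its own background.
4. Test H4 too, since labs disagree and some references may be effectively unbound. A true negative stays near untagged recovery with or without eIF4A3 depletion.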